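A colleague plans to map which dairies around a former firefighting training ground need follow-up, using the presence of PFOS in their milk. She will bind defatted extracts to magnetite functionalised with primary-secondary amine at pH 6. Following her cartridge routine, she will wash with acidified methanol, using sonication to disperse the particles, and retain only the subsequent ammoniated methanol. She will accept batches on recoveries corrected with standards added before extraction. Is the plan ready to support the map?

The plan could leave affected dairies off the map. Acidified methanol releases PFOS from these particles, so her sonicated wash sends some to waste and pushes low concentrations towards non-detection. Her acceptance test can miss this, because the labelled standard is lost in step with the analyte.

She should replace the wash with an elution in 2 mL of plain acetone, sonicated for 30 seconds, and analyse that liquid. No base is required. Switching to an acetonitrile wash would not help, since that releases PFOS too.

Whether acetone frees nearly all of it is unknown. If she retains any wash or the basic step, she must save every fraction, including the liquid left after loading, from a spiked milk and a blank. Labelled standard goes in only after collection. Each amount is then compared with the spike, adjusted for the share of extract used, and any large missing or unbound portion is traced first.

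I would approve mapping from the acetone, together with any other wash or eluate shown to hold much PFOS.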